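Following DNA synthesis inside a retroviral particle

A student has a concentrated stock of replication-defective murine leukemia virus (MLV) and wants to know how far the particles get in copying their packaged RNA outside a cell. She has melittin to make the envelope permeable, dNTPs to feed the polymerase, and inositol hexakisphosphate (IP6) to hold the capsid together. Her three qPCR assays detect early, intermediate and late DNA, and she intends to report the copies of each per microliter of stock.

These copies arise when nucleotides pass through the permeabilized envelope and reverse transcriptase extends DNA within the core. Substrates and a stable core might seem sufficient, but efficient synthesis also requires millimolar ribonucleoside triphosphates (rNTPs). Without them, yield is poor and products of about 1.5 kb are almost absent.

1. Prepare a mix at twice the following final concentrations, using neutralized nucleotides. The crucial ingredients are 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP. The remainder is 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 52 µM dATP, 60 µM dCTP, 46 µM dGTP, 80 µM dTTP, 40 µM IP6 and 6.25 µg/mL melittin. Do not raise magnesium to offset chelation without testing.
2. Digest residual plasmid in the stock with DNase, then inactivate the enzyme.
3. Combine 10 µL of mix, 8 µL of particles and 2 µL of water.
4. Incubate at 37 °C for 10 hours. Longer incubations call for a time course, since early and intermediate products can decline.
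5. Purify the DNA on a column, run the three qPCR assays and confirm long products by endpoint PCR.
6. In parallel, omit rNTPs, IP6, melittin and dNTPs one at a time, and add AZT triphosphate to another tube. Each control should give much less signal.

Either ATP or CTP alone at 6.7 mM can replace the four rNTPs. GTP, UTP and surplus IP6 cannot, even though they stabilize cores. Conditions must therefore be judged by DNA yield. Core recovery improves up to millimolar IP6, for example, whereas synthesis is best at 40–80 µM.

Why rNTPs are needed is unknown. The requirement is established for one MLV buffer system, so repeat the rNTP omission whenever you change the dNTP level, free magnesium or virus.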